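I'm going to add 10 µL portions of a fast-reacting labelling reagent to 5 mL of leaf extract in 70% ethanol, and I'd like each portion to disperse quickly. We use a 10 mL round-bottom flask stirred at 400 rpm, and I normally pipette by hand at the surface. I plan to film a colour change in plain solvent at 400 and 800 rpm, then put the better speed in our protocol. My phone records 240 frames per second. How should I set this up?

Clamp the dispenser at a measured height above the liquid, and test that height along with speed. In a flask like yours at 400–800 rpm, a drop falling 3.5 cm mixes roughly five to eight times faster than one fed at the surface. Doubling the speed gives about three- to fivefold, so testing speed alone could miss the larger gain.

1. Plan four conditions: surface feeding and a 3.5 cm fall, each at 400 and 800 rpm. Measure from the liquid surface to the tip. Use the same flask, bar, tip and delivery rate throughout.

2. For each run, put 5 mL of fresh 70% ethanol containing methyl red and thymol blue in the flask. Acidify it with 2.5 µL of 0.5 M HCl.

3. Fix the phone in place under steady lighting. Let the bar turn at least ten times, start filming at 240 frames per second, and add 10.5 µL of 0.15 M NaOH. Keep recording until the red liquid is evenly and steadily yellow.

4. Choose a fixed image region within the liquid. For every frame, calculate the standard deviation of the normalised green intensity in that region.

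5. Average that quantity over the last ten frames to get the fully mixed value. The mixing time runs from the drop's entry until the standard deviation has completed 95% of its approach to this value.

6. Time four additions per condition, and compare the differences between means with the scatter among repeats.

If the fall shortens mixing at 400 rpm by more than the scatter, keep your present speed and raise the tip, provided the labelling yield stays acceptable. If it doesn't, make the same comparison at 800 rpm, and rely on stirring if height still gives nothing. Write both the chosen height and the speed into your protocol.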